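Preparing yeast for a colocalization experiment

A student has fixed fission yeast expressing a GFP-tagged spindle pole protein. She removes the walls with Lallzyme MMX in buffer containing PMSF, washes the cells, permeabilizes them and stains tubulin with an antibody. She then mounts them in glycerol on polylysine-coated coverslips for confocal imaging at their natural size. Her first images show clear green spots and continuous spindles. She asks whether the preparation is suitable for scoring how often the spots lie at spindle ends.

Lallzyme contains a weak protease, so cells treated with it can undergo some protein cleavage while losing their walls. This matters when they must later swell in a gel after minimal proteinase K, about 3 U/ml of measured activity. Limited evidence suggests that the extra cleavage helps loosen the fixed cell, and blocking it can leave expansion incomplete or uneven.

The student's cells, however, are mounted at their natural size. Nothing has to swell, and an intact protein network is desirable. She can keep the PMSF and proceed with ordinary immunofluorescence.

She should add the inhibitor fresh, because it decays in water, and keep digestion times equal between samples. A control without primary antibody will reveal nonspecific staining, while singly labeled samples will reveal bleed-through. After checking channel alignment with multicolor beads, she should collect stacks through whole cells and choose a distance threshold before scoring. The result is the fraction of GFP spots within that distance of a spindle end, reported for each independent culture.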